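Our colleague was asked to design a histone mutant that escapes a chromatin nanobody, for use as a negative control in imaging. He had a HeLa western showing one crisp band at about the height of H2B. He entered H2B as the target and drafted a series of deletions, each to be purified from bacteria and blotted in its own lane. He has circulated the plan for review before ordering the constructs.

Deletion mapping on an isolated protein is the customary route, but it only works if that protein binds by itself, and this western has not shown that. H2A overlaps H2B on many gels, and the two probably can reunite during blotting. If the nanobody requires their dimer, every construct will be negative, including full-length H2B.

Before ordering, he should repeat his original blot with the four histones individually, H2A mixed with H2B, H3 mixed with H4, and all four together. Mixtures should be equimolar, with each protein's load matching its solo lane. If H2B alone reacts, his plan can proceed.

Signal confined to mixtures containing a particular pair calls for confirmation. Separately blotted subunits should become reactive after incubation with their soluble partner, but not with buffer, and an ELISA should detect the assembled complex while its components stay negative. Such behavior is too sparsely documented to assume either way.

If it is confirmed, he should screen substitutions in both partners within assembled complexes, checking that each mutant still assembles. Needing both histones does not prove that the nanobody contacts both.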